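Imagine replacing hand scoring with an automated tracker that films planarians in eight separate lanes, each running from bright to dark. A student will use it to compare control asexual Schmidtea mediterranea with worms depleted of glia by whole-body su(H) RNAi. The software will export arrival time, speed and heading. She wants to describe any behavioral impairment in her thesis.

Each track arises from a worm crawling and steering in whatever condition it enters the lane. The tracker captures performance in that condition alone.

**1. Why would filming only rested animals fall short?**

Rested su(H) knockdowns are nearly as quick as controls. They become markedly late, or fail altogether, after shaking under light, which leaves controls normal. Finer tracking cannot supply that missing condition.

**2. What should she collect and compare?**

She should film for five minutes before and after 20 minutes of orbital shaking at 50 to 100 rpm, 25 to 30 centimeters under an LED. Temperature and the short transfer delay must stay constant, and some unstimulated worms should be filmed twice. She then compares changes between groups, making sure the software retains tracks without an arrival.

**3. Supposing she finds the deficit and confirms depletion, what can she write?**

"Knockdown impairs phototaxis after stimulation, most likely through glial loss" is defensible. "Glia sustain phototaxis by clearing neurotransmitters" overreaches, treating one candidate mechanism as settled and ignoring su(H) in other tissues. She should use the first sentence.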